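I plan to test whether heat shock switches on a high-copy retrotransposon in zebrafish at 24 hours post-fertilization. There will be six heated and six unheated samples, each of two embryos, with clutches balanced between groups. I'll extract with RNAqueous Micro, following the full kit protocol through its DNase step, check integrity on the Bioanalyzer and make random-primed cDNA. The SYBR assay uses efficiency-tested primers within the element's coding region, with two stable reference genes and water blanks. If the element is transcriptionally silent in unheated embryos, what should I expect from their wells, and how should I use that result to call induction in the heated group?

Even if the element is silent, you should not expect empty wells. Your primers lie within its coding region, so they will amplify genomic copies as readily as cDNA. Two embryos at this stage contain tens of thousands of cells, and at hundreds or thousands of copies per genome, that means roughly ten million or more potential templates. DNase treatment reduces DNA without eliminating it. Even 99.9% removal could leave thousands of copies per extract, enough to give a convincing Ct and the correct melting peak.

Your existing checks would miss this. Water blanks contain no sample DNA, the Bioanalyzer will not detect such traces, and reference genes with few genomic copies can look perfectly clean. Balancing clutches helps with inherited copy number, but not with tube-to-tube differences in digestion. The unheated signal could therefore be a variable DNA background, and dividing by it could hide induction or produce a meaningless fold change.

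There may also be real RNA without activity of the element's own promoter. Random priming captures copies embedded in introns and other host transcripts, and heat shock can increase intron retention and transcriptional readthrough. An increase in coding-region RNA would thus not, by itself, show that the element had switched on.

I would run a matched no-reverse-transcriptase reaction for all twelve samples, using the same RNA input. Silence predicts similar Cts with and without the enzyme. Call increased RNA only if heated samples clearly exceed their own no-RT signal, ideally by about five cycles, and their reference-normalized levels exceed those of unheated samples across clutches. If unheated wells match their no-RT partners, report expression as undetectable above background and give no exact fold change. If the heated group is positive, use 5′ RACE to check that transcripts start at the element's promoter before claiming activation. Without the no-RT comparison, there is a substantial risk that your baseline simply measures leftover DNA.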